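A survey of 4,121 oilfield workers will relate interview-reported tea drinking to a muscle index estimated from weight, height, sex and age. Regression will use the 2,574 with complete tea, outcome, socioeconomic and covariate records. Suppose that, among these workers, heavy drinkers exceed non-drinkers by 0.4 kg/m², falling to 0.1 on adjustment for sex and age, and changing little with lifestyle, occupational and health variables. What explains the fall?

Your muscle number begins as weight, height, sex and age, and the equation turns these into an index without measuring any muscle. Such equations give men substantially more than women of the same size and usually subtract a little for age. Any difference in sex or age between tea groups therefore passes directly into the crude comparison. If men score roughly 1.5 to 2 kg/m² higher, an excess of 15 to 20 percentage points of men among heavy drinkers would supply the whole 0.3. That is quite plausible.

Next, 1,547 workers are left behind for incomplete records. They could differ from those retained, which matters for generalizing to the workforce. But both estimates come from the same 2,574 people, so nobody leaves between 0.4 and 0.1, and exclusion cannot be what changes between the models. Errors in reported tea intake likewise enter both models and offer no good explanation for the drop.

At the regression step, adjustment removes the contribution of sex and age, leaving variation in weight and height. Extra fat raises this index just as extra muscle does, which limits what you can say about the remainder.

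The fall is explained by confounding by sex and age, which accounts for about three quarters of the crude difference. Most likely, heavy drinkers are more often male; age would add to the fall if they are younger and offset it if they are older. Adding sex and age separately will show their contributions. The remaining 0.1 is a small body-size difference that your other covariates do little to explain.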